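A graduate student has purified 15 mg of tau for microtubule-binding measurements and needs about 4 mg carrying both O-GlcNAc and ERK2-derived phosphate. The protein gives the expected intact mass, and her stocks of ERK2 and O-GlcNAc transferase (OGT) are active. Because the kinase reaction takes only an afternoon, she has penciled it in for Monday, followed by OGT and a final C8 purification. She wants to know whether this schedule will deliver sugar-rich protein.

She should move the kinase reaction to the end. OGT leaves much of the tau poorly modified, and C8 can sort out the sugar-rich molecules only before phosphorylation. Afterward, the spread of phosphoforms probably swamps the small difference in retention. Her schedule would give roughly 1.4 times as much sugar in the crude reaction, but the column would add nothing to it.

On Monday she should instead start a three-day incubation of 0.8 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc at 31°C and pH 7.6. After heating and centrifuging, she collects narrow C8 fractions and measures them by MALDI-TOF. The mass gained, divided by 203 Da, gives the mean sugar count. She saves the best fractions, removes the acid from the others, and takes those through OGT and C8 again. Two rounds should leave about a third of her protein in the enriched pool, which is enough.

She then desalts this pool, phosphorylates it and keeps all the product. ERK2 should add about as many phosphates as it does to a sugar-free control.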